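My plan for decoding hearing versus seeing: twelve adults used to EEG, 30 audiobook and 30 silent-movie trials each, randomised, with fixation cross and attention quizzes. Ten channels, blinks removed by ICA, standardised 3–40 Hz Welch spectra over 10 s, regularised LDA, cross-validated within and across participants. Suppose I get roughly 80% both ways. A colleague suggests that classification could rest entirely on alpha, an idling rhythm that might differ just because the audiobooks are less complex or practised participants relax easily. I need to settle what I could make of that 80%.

Alpha may well carry much of your classification, but consider why it would differ. Watching a movie suppresses posterior alpha, while attending to sound tends to raise it. That is part of the physiology you want to decode. For relaxation to explain 80% instead, listeners would have to disengage consistently during audiobooks, which your quizzes discourage and would reveal. Familiarity with EEG applies to both conditions, and randomisation spreads drowsiness across them. Complexity could add something, but is probably secondary to having moving images to watch.

The processing deserves a look too. ICA on ten channels can remove some neural signal with the blinks and leave movie-driven eye movements behind. However, fixation limits those movements, and the 3 Hz cutoff excludes much of their power, so they are unlikely to dominate. Standardisation preserves condition differences provided you scale both conditions together, and Welch averaging discards timing while retaining the sustained power changes you need.

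You could take 80% as good evidence that EEG distinguishes listening from watching in these tasks, and that the pattern transfers to new, similar participants. That holds even if alpha does all the work. It would not by itself establish an auditory-specific signature, since recognising that someone isn't watching is enough to separate two classes. To describe the mechanism, compare quiz scores, map the spectral differences and rerun with and without 8–13 Hz. A drop without alpha would locate the information without invalidating your result.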